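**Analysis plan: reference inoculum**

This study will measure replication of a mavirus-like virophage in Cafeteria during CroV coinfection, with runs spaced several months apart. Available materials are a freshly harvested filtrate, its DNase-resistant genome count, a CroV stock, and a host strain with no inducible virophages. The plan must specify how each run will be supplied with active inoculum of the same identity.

Inoculum will come from cryopreserved carrier cells, because freezing reportedly inactivates free particles. That claim lacks supporting measurements, so we will also test thawed filtrate for replication.

The host will receive twice-filtered (0.22 µm) virophage without CroV. After a week of integration, cells will be cloned, screened by polymerase B qPCR, and frozen. Every run will begin with CroV induction of the same clone, followed by one amplification in unmodified host (virophage multiplicity at most 0.01, CroV 0.1). Acceptance requires that a thawed vial yield sequence-confirmed virophage that multiplies only with CroV.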